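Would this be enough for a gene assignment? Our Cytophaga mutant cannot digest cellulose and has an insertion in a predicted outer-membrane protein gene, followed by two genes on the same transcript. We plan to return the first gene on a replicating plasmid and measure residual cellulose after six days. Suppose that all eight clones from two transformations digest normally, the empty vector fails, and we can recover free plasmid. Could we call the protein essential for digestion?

Look at what distinguishes your construct from its control. Besides encoding a protein, it carries sequence identical to the damaged locus. Any such DNA has two possible ways of working: it can supply a product, or it can recombine and change the locus itself. A control without that sequence removes both at once, so cannot tell them apart.

If your insertion silences the following genes, a crossover beyond it could reconnect them to a promoter. Digestion would recover, and you might call the membrane protein essential when its neighbours were responsible. Free plasmid can coexist with an integrated copy.

Eight agreeing clones wouldn't settle it either. A plasmid carrying only the interrupted gene can restore downstream expression in every clone from independent transformations. Recombination is probably responsible, but the evidence is limited and the frequency unknown.

Before making the claim, measure the two downstream genes by RT-qPCR or immunoblot in the digestion cultures, including wild type, mutant and empty vector. In the rescued clones, seek vector-to-chromosome junctions by PCR, and test for repair with primers outside the cloned region. If digestion recovers with both genes silent, your gene suffices for rescue. If their expression returns, it may still matter, but you have implicated only the operon and need an in-frame deletion to go further.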